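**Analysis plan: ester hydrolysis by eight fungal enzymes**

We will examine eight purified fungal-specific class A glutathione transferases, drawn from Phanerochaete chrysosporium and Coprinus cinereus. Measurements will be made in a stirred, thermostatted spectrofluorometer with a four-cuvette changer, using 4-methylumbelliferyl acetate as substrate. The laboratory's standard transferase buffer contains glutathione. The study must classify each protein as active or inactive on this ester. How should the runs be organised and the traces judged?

Each protein will be scored separately with and without glutathione (GSH). These enzymes cleave the ester slowly in its absence, and 5 mM GSH accelerates some but renders others undetectable. Using only the standard buffer would therefore misclassify active proteins, in cuvettes just as in plates.

1. **Load the changer.** The four positions will hold enzyme without GSH, its enzyme-free blank, enzyme with 5 mM GSH, and its enzyme-free blank. Two blanks are required because GSH itself cleaves the ester.

2. **Start the reactions.** All cuvettes will contain 30 mM Tris-HCl, pH 8.0, and 200 µM ester. Enzyme will initially be 2 µM, and runs will be replicated.

3. **Record the traces.** We will excite at 355 nm and read at 460 nm every minute for an hour. Only a few to about twenty turnovers are expected in that time without GSH.

4. **Fit initial slopes.** Strongly accelerated isoforms can consume the substrate within minutes and will be rerun diluted. For each condition, net rate equals the enzyme slope minus the matching blank slope, converted to concentration with 4-methylumbelliferone standards.

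5. **Verify the source.** Enzyme, mock purification and buffer will be compared at 0, 0.1, 0.5, 1 and 5 mM GSH. A GSH-free rate above both controls supports real activity, while an equal mock rate points to host esterase.

6. **Interpret lost signals.** A net rate that declines with rising GSH while remaining distinguishable from its blank will be reported as suppression. Overlapping ester and GSH sites are the probable explanation, but this series cannot establish the cause. A constant net rate overwhelmed by a growing blank will be reported as masking.

7. **Classify the proteins.** Both net rates will be tabulated. A protein clearly above its blank in either condition will be classed as active, and one that exceeds neither blank will be classed as inactive.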